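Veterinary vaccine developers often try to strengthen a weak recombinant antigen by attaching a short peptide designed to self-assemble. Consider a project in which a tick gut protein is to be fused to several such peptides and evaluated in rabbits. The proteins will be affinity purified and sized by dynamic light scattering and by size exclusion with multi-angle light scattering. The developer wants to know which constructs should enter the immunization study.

Failure to detect particles is insufficient reason to exclude a short-peptide fusion. In mice, a β-annulus peptide fused to one viral receptor-binding domain gives substantially higher titers and stronger neutralization, although the protein appears predominantly monomeric by both sizing methods. It also dissociates slightly more slowly from immobilized receptor and persists longer in lymph nodes. The mechanism is unsettled, with weak reversible assembly, a minor population of stable aggregates and interaction with antigen-presenting cells all being possibilities.

A similar gain cannot be presumed for other peptides, a tick protein or rabbits. It has to be measured. The following procedure does so at the price of extra animals, and its merits relative to other selection schemes have not been assessed.

1. Decide whether assembly is itself essential. If the product must be a defined particle, or the desired epitope spans subunits of a stable oligomer, require it. Otherwise, record size without imposing a threshold.

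2. Retain every pure, soluble, correctly folded fusion. Use the affinity-purified preparation, because collecting only the monomer peak could remove whatever is active.

3. Make an unfused control with the same domain boundaries, tags and purification, and match endotoxin level, dose and adjuvant. A mismatch in any of these could be mistaken for an effect of the peptide.

4. Immunize parallel groups. About six per group is the starting point in mice, and rabbit numbers should reflect the variability expected.

5. Compare titers after priming and after boosting, together with a suitable functional antibody assay in place of viral neutralization. A difference demonstrates benefit without showing that assembly caused it.

6. If both groups fail to respond, saturate or vary widely, adjust the conditions and repeat.

7. Once the comparison is informative, eliminate fusions for which a useful gain is excluded. Confirm each clear winner with an independent batch, carry it forward, and test it again after any change in purification.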